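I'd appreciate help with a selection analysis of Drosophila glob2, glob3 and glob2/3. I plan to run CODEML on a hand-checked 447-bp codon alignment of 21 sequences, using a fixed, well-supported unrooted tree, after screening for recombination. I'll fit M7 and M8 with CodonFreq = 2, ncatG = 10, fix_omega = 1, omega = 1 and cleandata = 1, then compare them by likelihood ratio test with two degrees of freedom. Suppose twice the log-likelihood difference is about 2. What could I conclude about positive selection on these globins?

Taken at face value, a statistic of 2 on two degrees of freedom gives p of about 0.37, well short of the 5% threshold of 5.99. That interpretation depends on M8 being allowed to find sites with dN/dS above 1, and your settings prevent it.

M7 draws dN/dS from a beta distribution confined between 0 and 1. M8 adds one further site class, whose dN/dS is normally estimated. With fix_omega = 1 and omega = 1, that class is held at exactly 1, giving the model called M8a. You would be comparing two models that both exclude positive selection. They also differ by only one free parameter, the proportion of sites in the extra class, so two degrees of freedom is inappropriate.

A poor starting omega can leave M8 at a local optimum, but that isn't the explanation here. Your omega is a fixed value, so no amount of restarting would let it rise above 1. Even strongly selected sites could only be accommodated as neutral, and since the beta distribution can already put weight near 1, M8a may improve little on M7 whether or not such sites exist.

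Keep the M8a fit, and rerun M7 and M8 with fix_omega = 0, trying a few M8 starting values such as 0.5, 1.5 and 3 and retaining the best likelihood. Compare M8 with M7 using two degrees of freedom. Then compare M8 with M8a, where the 5% threshold is 2.71 under the boundary mixture, or a conservative 3.84. If those tests are significant and the extra class has dN/dS above 1, use the Bayes empirical Bayes probabilities to identify candidate sites.

As planned, your result would say nothing for or against positive selection on these globins, because the analysis never tests for it. You need the M8 fit with omega free.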